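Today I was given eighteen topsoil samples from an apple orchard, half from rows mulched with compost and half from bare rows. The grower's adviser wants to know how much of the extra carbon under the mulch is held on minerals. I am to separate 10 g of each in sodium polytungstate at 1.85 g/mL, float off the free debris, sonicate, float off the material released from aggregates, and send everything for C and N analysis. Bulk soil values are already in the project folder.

The decision that matters most comes after the last spin. My instinct is to rinse the pellet clean, but I need to dry it unwashed. It will be saturated with sodium, and the concentrated salt keeps it flocculated. Adding water probably disperses particles and dissolves organic matter, which no faster spin will bring back. Three washes can cost roughly a tenth of total soil carbon. Richer soils tend to lose more, so I could shrink the very mulch effect I am looking for.

My order of work will be as follows.

1. I will analyse the reagent powder for C and N and buy a low-nitrogen grade, because its residue goes into the analyser too. I will clear salty samples with the operator.
2. I will use that liquid throughout and calibrate sonication in it.
3. After the final separation, I will aspirate all the liquid I can. Only the light fractions get their normal rinse.
4. I will move the pellet to a tared dish, keep any transfer water with it, and dry it at about 50 °C to constant mass.
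5. I will weigh it with its salt, grind all of it, and store it in a desiccator.
6. If there are carbonates, I will acid-fumigate weighed subsamples in the hood for organic C.

Pool C (g/kg soil) is measured C (g/kg fraction) × fraction mass / starting dry soil mass. Both the concentration and the fraction mass include salt, so the dilution cancels. Recovery (%) is 100 × summed pools / bulk content. I will do the same for N, treating recovery above 100% as a sign of contamination.

The size of the washing loss is known for only a few soils. To see it in ours, I can wash spare replicates and compare their pools with the unwashed ones.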